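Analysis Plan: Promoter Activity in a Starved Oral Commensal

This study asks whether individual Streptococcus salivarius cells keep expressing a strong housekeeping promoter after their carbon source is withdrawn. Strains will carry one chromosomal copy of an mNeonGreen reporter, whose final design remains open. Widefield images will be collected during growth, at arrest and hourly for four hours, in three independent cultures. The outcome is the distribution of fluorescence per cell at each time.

Each cell's fluorescence reflects reporter made earlier, minus what growth has diluted and proteases have removed. A degradation tag therefore lowers the starting signal as well as speeding its decline. In S. pyogenes, the conventional ASV ssrA tag leaves cells almost invisible, while the nominally stable LDD variant stays visible and falls by about half within three hours of a translation block. Because this may differ in S. salivarius, we will evaluate both endings on its own full tag.

Visibility will be the first criterion. Growing cells must clearly exceed a promoterless control integrated at the same site. We will not infer brightness from half-life, which can badly underestimate the loss of signal.

For visible variants, we will block translation and calculate k = −ln(F(t)/F(0))/t from background-subtracted fluorescence. We will select the mildest tag giving a clear decline within four hours.

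The main analysis will compare untreated cells with cells blocked at arrest. Residual fluorescence alone will not count as continued expression, and we will make no claims about timing differences of minutes.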